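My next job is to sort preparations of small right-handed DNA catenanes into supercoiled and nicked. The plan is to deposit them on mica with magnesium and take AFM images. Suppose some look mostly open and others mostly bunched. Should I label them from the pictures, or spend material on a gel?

Shape on mica need not reflect supercoiling in solution. Small four-node Xer catenanes deposited with magnesium can even look more open supercoiled than nicked, so swapped labels are a risk for mine. I'll nick half of one supercoiled stock, mock-treat the remainder, clean both alike and confirm them by gel. Then I'll image them identically and score about 100 of each blind, over three depositions, keeping untraceable molecules. If the supercoiled reference is clearly more compact, I'll label from the pictures. Otherwise, the gel decides.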